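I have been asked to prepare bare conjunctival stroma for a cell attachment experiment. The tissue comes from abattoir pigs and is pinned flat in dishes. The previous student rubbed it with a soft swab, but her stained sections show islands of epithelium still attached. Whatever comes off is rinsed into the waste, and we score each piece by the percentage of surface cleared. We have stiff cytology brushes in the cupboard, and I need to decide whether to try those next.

My instinct is to use the stiffer tool, so I should check what I am asking stiffness to do.

It would be a poor guide if I were collecting cells for PCR. A collector has to reach the mucosa, loosen cells, carry them away and surrender them during extraction. In healthy cats' eyes, a little flocked swab can supply considerably more DNA than a cervical brush.

Here the loosened cells go into the waste. It makes no difference whether they fall off the bristles or stay trapped between them, and the pinned tissue is easy to reach. Detachment is the job, and that is what stiffness helps with.

I will go ahead with the brush. I will keep a few spare pieces wet, brush them with light, overlapping strokes, and vary the number of passes. After rinsing, I will section and stain them to check both clearance and damage to the underlying surface. For the main batch, I will use the fewest passes that remove the epithelium while leaving the stroma intact.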